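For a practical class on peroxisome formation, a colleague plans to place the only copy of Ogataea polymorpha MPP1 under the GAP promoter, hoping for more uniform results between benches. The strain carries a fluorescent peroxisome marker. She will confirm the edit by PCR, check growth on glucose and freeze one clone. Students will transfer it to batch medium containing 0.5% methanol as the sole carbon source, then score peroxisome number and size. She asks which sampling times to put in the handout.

The natural first move is to borrow sampling times from a wild-type protocol, trusting a correct edit and healthy glucose growth. Neither check shows that the strain will grow in the students' medium. When one GAP-driven copy replaces the native activator gene, Komagataella phaffii grows slowly on methanol and Candida boidinii does not grow, although both can look normal on glucose. That copy supplies too little activator. O. polymorpha may or may not share the defect, so the timetable should wait for the following comparison.

1. Keep the marked parent, with MPP1 under its own promoter, as the control.

2. Retain two or three independent edited clones and verify their copy number, for example by quantitative PCR against a single-copy gene.

3. Wash the precultures free of glucose and start all strains at equal density in the class medium, with 0.5% methanol as the only carbon source. Follow optical density for several days, using the class's flasks and temperature. This is the step that matters most.

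4. Image the cells along the way, since visible peroxisome formation is the outcome that the class needs.

5. If the edited clones lag, add one GAP-driven copy, verify it and repeat. Two copies restore growth in K. phaffii, while three only partly rescue C. boidinii, so neither number can be assumed for this yeast.

6. If the lag persists, return to the native promoter.

Should she want an exercise on how expression varies with methanol concentration, she should use the parent for it. In the other two yeasts, extra GAP-driven copies do not bring back the normal response.

Nothing in this class requires constitutive MPP1. She should write the handout from the parent's imaging time course, and substitute an edited clone only if it grows as well and gives more consistent images.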